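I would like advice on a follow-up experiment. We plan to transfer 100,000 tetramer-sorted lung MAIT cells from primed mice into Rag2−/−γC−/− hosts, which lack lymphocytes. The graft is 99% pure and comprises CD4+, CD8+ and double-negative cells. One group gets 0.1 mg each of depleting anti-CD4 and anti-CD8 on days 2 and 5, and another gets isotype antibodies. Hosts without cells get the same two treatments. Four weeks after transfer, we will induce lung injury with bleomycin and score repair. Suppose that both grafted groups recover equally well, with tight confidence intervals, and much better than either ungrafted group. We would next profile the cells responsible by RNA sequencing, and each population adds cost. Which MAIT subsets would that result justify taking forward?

The tempting reading is that the antibodies leave only double-negative MAIT cells, repair is unchanged, and that subset alone deserves sequencing. This requires a treatment given on days 2 and 5 to define the population present on day 28.

The hosts lack NK cells, which might weaken depletion, but macrophages can clear antibody-coated cells, so outright failure is unlikely. The antibodies can also bind host dendritic cells bearing CD4 or CD8, but poor recovery in treated, ungrafted mice excludes that as the source of repair by itself. The graft carries about 1,000 contaminants, which could expand. However, conventional T cells among them should be reduced by the antibodies, so equal recovery argues against their being responsible.

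The harder problem comes from the sorting reagent and the host. A tetramer is a T cell receptor ligand as well as a label, and activation can temporarily lower coreceptor expression, possibly helping some cells escape depletion. An empty host then drives survivors to proliferate for more than three weeks as antibody levels fall. It is also known of MAIT cells that CD8 expression is plastic, so CD8-positive and double-negative cells are not securely separate lineages. Through regrowth or re-expression, both grafted groups could reach injury with similar mixtures. Lingering antibody might prevent this, but nothing in the design shows that it does.

Equal repair is therefore expected whether double-negative cells suffice or the other subsets return, and tight confidence intervals cannot separate those explanations. Even lasting depletion would show only that the other subsets are dispensable, since expanded double-negative cells might replace them.

Counting lung MAIT subsets in a few extra mice from each grafted group on the day of bleomycin would resolve the main ambiguity, using staining clones that the depleting antibodies do not block. If the treated lungs contain essentially only double-negative cells, sequencing those alone as a sufficient population becomes reasonable.

Repopulation is only a risk, but the limit on the inference is firm. The repair result alone justifies dropping no subset, so all three should remain in the sequencing budget.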